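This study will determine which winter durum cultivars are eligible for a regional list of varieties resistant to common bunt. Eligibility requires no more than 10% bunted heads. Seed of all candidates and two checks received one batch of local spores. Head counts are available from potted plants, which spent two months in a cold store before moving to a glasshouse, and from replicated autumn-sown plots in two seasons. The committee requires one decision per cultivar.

Eligibility will rest on field incidence alone, calculated as 100 × bunted heads / total heads. Pot scores will not be averaged in, because sustained chilling and indoor growth can lift field-resistant wheat above the limit.

Cultivars exceeding 10% in both seasons will be excluded. Those at or below it in both will qualify, provided the susceptible check reached 50%. Borderline or conflicting cases will return to the field. Failure confined to pots will be flagged without disqualifying a cultivar. Because the effect is uncertain in durum, we will tabulate both verdicts for every entry.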